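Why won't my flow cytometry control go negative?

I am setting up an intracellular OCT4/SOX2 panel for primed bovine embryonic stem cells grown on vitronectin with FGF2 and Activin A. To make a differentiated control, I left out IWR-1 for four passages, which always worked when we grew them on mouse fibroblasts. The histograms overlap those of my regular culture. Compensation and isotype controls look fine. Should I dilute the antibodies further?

Overlapping histograms arise when both samples still contain the proteins, and yours probably do. IWR-1 appears to counter WNT from feeders, though that source is inferred. On vitronectin with FGF2 and Activin A, bovine cells can keep both markers without it for at least four passages. Diluting the antibodies would merely dim a real signal.

Other labs' results vary, so check this in two adapted lines. Set up four cultures: 2.5 µM IWR-1, 3 µM CHIR99021, both, and neither. Match the solvent, carry them for four to five passages, record growth, and acquire with identical settings. Run withdrawal on feeders alongside as a positive control for marker loss, gating out the mouse cells.

Among the vitronectin cultures, expect only CHIR99021 alone to lose the markers. That gives you your negative sample. Protection by IWR-1 shows that the inhibitor works, and retention with neither compound suggests that it normally has little WNT to block. If a line loses markers with neither compound, keep its IWR-1 and look for leftover feeders or endogenous WNT activity.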